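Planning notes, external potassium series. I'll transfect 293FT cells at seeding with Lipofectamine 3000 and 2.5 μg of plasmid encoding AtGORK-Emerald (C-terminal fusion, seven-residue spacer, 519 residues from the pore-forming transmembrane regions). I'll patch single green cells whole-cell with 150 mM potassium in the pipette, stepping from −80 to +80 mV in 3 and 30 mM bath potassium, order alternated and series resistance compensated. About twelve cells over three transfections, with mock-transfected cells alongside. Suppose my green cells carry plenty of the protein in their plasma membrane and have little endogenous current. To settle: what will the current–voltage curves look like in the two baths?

I expect outward rectification in both baths, with slowly activating current on depolarisation and almost no steady inward current. The potassium equilibrium potential will be about −99 mV in 3 mM and −41 mV in 30 mM. GORK's gating follows external potassium, so raising it should also move activation to more positive voltages.

Could Emerald stop the channel conducting or distort its gating? It would have to obstruct the pore or disrupt assembly or voltage sensing. It sits on a spacer at the end of a large cytoplasmic region, 519 residues from the membrane core, so that is unlikely. External potassium is sensed across the membrane from the tag, and any modest gating offset would be shared by both baths.

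The expectation holds. In 3 mM, current should emerge at roughly −60 to −40 mV and climb with depolarisation. In 30 mM, the curve should shift right by roughly 40 to 60 mV, giving less outward current at a given voltage, with the proportional gap narrowing towards +80 mV.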